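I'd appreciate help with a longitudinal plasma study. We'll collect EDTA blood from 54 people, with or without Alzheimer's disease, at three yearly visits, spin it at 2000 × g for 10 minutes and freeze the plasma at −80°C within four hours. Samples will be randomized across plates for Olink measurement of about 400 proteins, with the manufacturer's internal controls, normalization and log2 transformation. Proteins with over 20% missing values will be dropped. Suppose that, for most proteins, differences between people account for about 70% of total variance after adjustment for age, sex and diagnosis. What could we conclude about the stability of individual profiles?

A between-person share of 70% corresponds to an adjusted intraclass correlation of about 0.7. The remaining 30% combines biological change between visits with handling and measurement error.

Plate or well effects could imitate individuality if each person's samples shared the same technical conditions. Randomizing the samples across plates breaks that link, and normalization reduces the offsets further. Remaining assay noise falls mainly into the within-person term, so it would tend to understate stability. It is not a credible source of the 70%.

Blood handling deserves a separate thought. A single spin at 2000 × g leaves some platelets, and cells can release proteins during a delay of up to four hours. Delays that vary between visits again lower the correlation. Consistent personal differences in platelet carryover could raise it for platelet-rich proteins, but would have to dominate hundreds of diverse assays to explain the overall result, which is unlikely.

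The reasonable conclusion is that most of the retained proteins have fairly stable, person-specific plasma levels over the two years spanned by the visits, beyond differences due to age, sex and diagnosis. Someone who is high at one visit will tend to remain high, with the between-person standard deviation about 1.5 times the within-person one. Personal baselines should therefore help in detecting change. This is stability relative to the spread among people, so levels can still fluctuate or drift together, and the finding does not extend to the excluded proteins or to longer periods.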